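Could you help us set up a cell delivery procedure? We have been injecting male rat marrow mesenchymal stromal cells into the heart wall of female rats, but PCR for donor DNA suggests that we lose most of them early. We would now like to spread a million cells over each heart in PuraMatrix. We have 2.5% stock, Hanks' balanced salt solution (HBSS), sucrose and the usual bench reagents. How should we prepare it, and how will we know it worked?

The most important choice is to use the peptide without neutralizing it. Your finished mixture will be at pH 4–5, and rat marrow cells survive an hour in it about as well as in saline. Raising the peptide to pH 7 with NaOH creates dense aggregates, the likely reason that more cells then die. Breaking those up by sonication fixes survival but leaves a material that the heart sheds almost completely within an hour. A cohesive layer probably requires assembly to finish on the tissue.

Prepare 80 µL per rat as follows.

1. Reduce the viscosity of the original stock by sonicating it.
2. Choose a final concentration between 0.8% and 1.0%. Thinner gels hold poorly, while 1.2% and above costs viability within ten minutes.
3. Use stock volume = final volume × target concentration ÷ stock concentration. For 0.8%, you need about 26 µL.
4. Add 14 µL of 30% sucrose. This gives roughly 10% sucrose and will not set the peptide.
5. Put your million cells in 40 µL of HBSS in a separate tube.
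6. When the surgeon has the heart in view, gently pipette the portions together. The salts begin gelation, leaving you at least twenty minutes of handling time.
7. Cover the target one drop at a time.

Before the main experiment, compare dead-cell staining at a few peptide concentrations with saline, at both 10 and 60 minutes. Reject any mixture if 20 µL runs down a vertical slide within five minutes. Passing is not enough, since the sonicated aggregates also pass, so apply labeled cells, close the chest and examine the heart an hour later.

Expect most of the cells to remain. Keep the viability stain alongside your PCR, because dead cells also contain donor DNA, and test separately any holding time longer than an hour.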